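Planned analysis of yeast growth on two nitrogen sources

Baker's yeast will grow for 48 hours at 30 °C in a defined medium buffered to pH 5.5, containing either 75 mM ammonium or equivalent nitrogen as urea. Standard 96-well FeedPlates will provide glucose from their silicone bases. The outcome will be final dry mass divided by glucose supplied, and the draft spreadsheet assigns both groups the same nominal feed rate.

A shared rate will be accepted only after a cell-free comparison. In Wilms-MOPS mineral medium without cells, at pH 7.5 and 37 °C, these plates deliver about half as much measurable glucose when ammonium is present. That finding is not established for our medium or for acidic pH, where the plates release quickly despite ammonium. Any similar drop here would unfairly favor urea.

Three uninoculated wells of each medium, matched in pH and osmolality, will be shaken for 24 hours at 30 °C. Glucose readings will be corrected for evaporation by weighing. If the difference clearly exceeds the 10% well-to-well tolerance, each medium gets its own calibration. If not, one will cover both.

Calibration will use 1 mL of cell-free medium with 0.2 g/L sodium azide (toxic), sampling three separate wells per time point over 48 hours. We will regress evaporation-corrected glucose mass on time, retaining an intercept for the initial burst. With ammonium, fits and predictions will stay below 13 mg per well to avoid saturation.

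Cultures that produce ammonium or draw it below 20 mM will also be calibrated at final conditions. These fitted amounts will replace the nominal figure.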